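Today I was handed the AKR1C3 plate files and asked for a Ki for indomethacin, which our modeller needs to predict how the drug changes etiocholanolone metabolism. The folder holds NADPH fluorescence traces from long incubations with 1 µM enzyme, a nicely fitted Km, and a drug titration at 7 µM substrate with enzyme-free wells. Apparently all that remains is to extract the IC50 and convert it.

Micromolar enzyme and long incubations tell me turnover is slow, and indomethacin dims NADPH fluorescence. My blanks could therefore be dropping faster than the inhibited wells, despite that attractive Km. I'll overlay them first. Could I recalibrate at every dose? No, a negative net rate would remain negative. More enzyme would only crowd the IC50.

Unless those slopes stand well clear of the blanks, I need product measurements. I'll rerun triplicates with solvent controls and drug-containing blanks, stopping with cold acetonitrile at about 1000 seconds once I've checked linearity. Then I'll add methyltestosterone as internal standard, extract, derivatise and quantify the diol by GC-MS against authentic material. Blanks should contain none. Fitting percent activity to 100/[1 + ([I]/IC50)^h], with slope factor h, gives the IC50.

Ki = IC50/(1 + [S]/Km) assumes competitive inhibition and little inhibitor depletion, which I must flag at this enzyme concentration. Km can differ between readouts, so I'll state which I use. The evidence here is narrow, so I'll collect fluorescence from the same incubations too.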